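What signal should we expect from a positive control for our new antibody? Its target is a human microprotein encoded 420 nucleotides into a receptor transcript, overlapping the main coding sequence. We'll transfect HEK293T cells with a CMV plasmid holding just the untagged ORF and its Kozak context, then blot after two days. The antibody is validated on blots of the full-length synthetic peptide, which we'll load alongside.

The usual fear is that the antibody won't recognise denatured protein, but its validation on peptide blots covers that.

Less secure is the assumption that a fragment will work without the sequence that normally precedes it. Distant context can affect whether a start signal is used, and making more copies needn't compensate. CMV should supply abundant RNA, but each copy will lack about 400 native bases. Your positive control might look like untransfected lysate, and you might discard a good antibody as insensitive.

Expect the peptide band, then, but don't count on a boosted cellular one. Many small ORFs express well alone, yet an internal one can be scanned past unless it has its native leader, whose help can exceed the repression from upstream AUGs. How this works, and how commonly, is unknown.

Before judging the antibody, compare protein and mRNA from your plasmid, one with the entire native leader, and one with that leader made AUG-free. Choose in DNA-transfected cells, as the improvement can diminish with mRNA and flip in cell-free reactions. Use the strongest as your positive control and its start-codon mutant as the negative.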